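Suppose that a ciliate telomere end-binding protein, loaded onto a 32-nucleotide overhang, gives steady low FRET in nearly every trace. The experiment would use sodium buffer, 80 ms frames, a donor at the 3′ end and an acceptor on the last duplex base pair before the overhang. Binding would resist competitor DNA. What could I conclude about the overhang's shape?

You would know one length within an object that can bend in many directions. Keeping two points apart still leaves either free to approach a third, so a single length rarely fixes a shape.

Your 3′ end could be visiting another part of the duplex, and "stably extended" would then overstate its stillness. Tight binding doesn't prevent such motion. Equally, quiet traces are no evidence that this protein allows it.

Conclude only that no close approach between the labelled sites was detected at 80 ms resolution, and that looping toward other sites remains possible. To say more, repeat the experiment with the acceptor about four and eight base pairs deeper, since shifts this small can uncover much larger excursions. Obtain bare and bound baselines for every construct, and compare hundreds of individual traces across the three placements before assigning a shape.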